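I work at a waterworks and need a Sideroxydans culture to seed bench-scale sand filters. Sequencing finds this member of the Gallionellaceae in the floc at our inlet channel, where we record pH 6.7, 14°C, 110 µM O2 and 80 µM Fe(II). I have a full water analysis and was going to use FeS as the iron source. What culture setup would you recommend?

Build tubes in which sinking floc lands beside the FeS. In liquid, cells follow their oxides downward, and a flat FeS plug would leave them almost without oxygen. Semisolid overlays supply too little oxygen and iron to resemble your channel.

Copy the Na, K, Mg, Ca, pH and alkalinity from your analysis, adding 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. Using sterile materials, set 1–2 mL of this medium with 0.5% agarose in a 10 mL tube. Tilt it 45° and set 0.5–0.8 mL of 1:1 FeS suspension and medium, containing 1.3% agarose, on one side. Leave a bare shelf, then add 4 mL of liquid medium under air.

Track blanks for two weeks, adjusting plug size or liquid depth toward 110 µM O2 and 80 µM Fe(II) at the shelf. Incubate 100 µL of 10^-4 to 10^-6 floc dilutions in the tubes for 14 days, dark, at 14°C. This design is little tested for waterworks, so sequence the shelf deposit to confirm Sideroxydans before seeding filters.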